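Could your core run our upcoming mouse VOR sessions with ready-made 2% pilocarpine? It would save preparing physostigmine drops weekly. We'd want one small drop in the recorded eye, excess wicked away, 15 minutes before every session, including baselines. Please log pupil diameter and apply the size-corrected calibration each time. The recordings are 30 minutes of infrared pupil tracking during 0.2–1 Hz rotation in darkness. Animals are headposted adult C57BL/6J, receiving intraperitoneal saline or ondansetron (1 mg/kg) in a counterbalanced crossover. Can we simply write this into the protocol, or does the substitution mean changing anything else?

The two drops reach a small pupil by different routes. Physostigmine preserves the acetylcholine released at the iris, while pilocarpine stimulates the sphincter's muscarinic receptors directly. That difference does you no harm in darkness, when parasympathetic drive is low, because pilocarpine doesn't depend on that drive. What your tracker needs is a pupil small enough to keep its edges clear of the lids, and 2% pilocarpine is a conventional way to get one in mice.

The constriction won't be identical across animals or throughout a recording. Pigmented irises bind some of the drug, drops vary in how much stays on the eye, and the pupil may widen somewhat between 15 and 45 minutes after dosing. That could matter because pupil size affects the conversion from image displacement to eye angle, so a size change could masquerade as a gain change. But you are logging diameter and applying the size-corrected calibration every time, which deals with that variation whichever drug produces it.

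I also considered whether the drop would behave differently on saline and ondansetron days. Ondansetron blocks 5-HT3 receptors and has no appreciable antimuscarinic action expected at this dose, so there is little reason for it to oppose the miosis. Some pilocarpine can be absorbed, and a mouse is small, but one small drop with the excess wicked away limits exposure, and physostigmine carried a systemic cholinergic risk too. Any effect on focus is beside the point when the animal has nothing to look at, and pilocarpine doesn't act on the nicotinic junctions that drive the eye muscles.

That leaves the possibility of comparing sessions run under different drops, which your design excludes. Baselines and both crossover arms all get pilocarpine on the same schedule, each mouse serves as its own control, and counterbalancing spreads any effect of repeated dosing across the treatments.

So yes, we can run the sessions this way. Write in 2% pilocarpine with the application, timing and calibration you describe, and leave the rest of the protocol as it is.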